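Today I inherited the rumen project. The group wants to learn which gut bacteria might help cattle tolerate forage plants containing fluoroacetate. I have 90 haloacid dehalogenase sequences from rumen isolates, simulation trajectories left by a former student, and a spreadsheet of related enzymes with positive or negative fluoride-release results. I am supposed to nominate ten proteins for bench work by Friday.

Sorting those trajectories by pocket tightness is tempting, but neither that nor ancestry reliably marks a defluorinator. I need whole sequences, because distant residues, notably the C-terminal ones, contribute to specificity. I will align the spreadsheet enzymes with mine, preserve the ends, one-hot encode variable positions, and train a random forest on the measured outcomes. Since this is only lightly validated, I will check it on withheld clusters against nearest-homolog guesses. If it holds, I will assay eight varied high scorers and two lower ones.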